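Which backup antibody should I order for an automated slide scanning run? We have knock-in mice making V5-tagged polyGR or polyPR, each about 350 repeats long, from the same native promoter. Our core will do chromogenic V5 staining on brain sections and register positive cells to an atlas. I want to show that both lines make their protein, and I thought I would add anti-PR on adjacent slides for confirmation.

A second stain is the usual safeguard, but here both can fail together. Long polyPR from an endogenous promoter can escape anti-tag and anti-PR staining while identically tagged polyGR stains clearly.

Establish expression first. Run quantitative RT-PCR from a shared upstream exon junction into the tag. Then extract unfixed brain in RIPA with 2% SDS and run a PR sandwich immunoassay against wild-type and polyGR controls. Positive lysate with blank slides means expressed, location unknown. The evidence comes from one pair of HA-tagged lines, so pilot your stains before booking the scanner.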